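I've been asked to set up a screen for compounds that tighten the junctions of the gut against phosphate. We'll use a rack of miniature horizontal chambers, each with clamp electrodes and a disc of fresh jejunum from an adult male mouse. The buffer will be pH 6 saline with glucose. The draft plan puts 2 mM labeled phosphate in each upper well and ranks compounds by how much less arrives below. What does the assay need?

Laying the tissue flat won't change its behavior. At 2 mM it moves more phosphate in the absorptive direction than backward, so the draft would overstate the leak. My bet is that the extra rides on a carrier, and I'd guess NaPi-IIb. If I'm right, a transport inhibitor could score as a junction tightener.

The biggest improvement is raising the donor to 70 mM. Diffusion dominates there, the directions come out about even, and I get far more flux to work with. I'll calculate permeability as receiver accumulation rate divided by area and donor concentration.

Any hit followed up at 2 mM needs neighboring discs held at 0 mV, with phosphate and label above in one and below in the other. If absorption wins, my first try will be sodium-free buffer. Should that close the gap, I can use the blocked or backward flux for passive permeability. Otherwise I'll quote only total permeability.

I'm rewriting the primary screen for 70 mM and reserving paired wells for follow-up.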